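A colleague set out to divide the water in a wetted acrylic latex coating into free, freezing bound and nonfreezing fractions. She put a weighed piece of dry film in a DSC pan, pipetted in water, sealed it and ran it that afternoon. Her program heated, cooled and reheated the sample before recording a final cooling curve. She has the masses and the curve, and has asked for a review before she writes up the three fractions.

The temperature program is reasonable, but the sample preparation needs repeating. A few thermal cycles probably give water too little time to penetrate a dry film, and whatever stays outside freezes as free water. Expect total bound water to come out roughly 15–50% low. The freezing bound peak may be absent altogether, which would invite a mistaken report of zero.

She should weigh fresh dry pieces and keep them under excess deionized water for seven days before loading. Each is then sealed in a hermetic pan, with total water taken as its loaded mass minus its dry mass. After heating, cooling and heating at 5 °C/min between −60 and 60 °C, she should integrate the next cooling scan. Free water freezes near −20 °C, and freezing bound water at about −40 to −50 °C. Dividing each heat by a stated crystallization enthalpy gives those two masses, and the remainder is nonfreezing water.

Support for this timing covers only a few related formulations. Daily weighing of companion pieces will show whether hers has leveled off or needs reporting at a fixed soak time.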